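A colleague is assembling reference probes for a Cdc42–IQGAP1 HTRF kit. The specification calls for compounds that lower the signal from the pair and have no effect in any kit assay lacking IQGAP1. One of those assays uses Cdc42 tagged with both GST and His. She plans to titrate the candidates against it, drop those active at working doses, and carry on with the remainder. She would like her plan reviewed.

Dropping every hit active on dual-tagged Cdc42 is routine, and it can sacrifice compounds that disrupt the native complex. A search for all useful disruptors should therefore retain those that spare His-GST and test their binding.

Her specification, however, requires inactivity wherever IQGAP1 is absent. A compound that lowers the dual-tagged signal fails that requirement whether it binds Cdc42, aggregates it or disturbs detection. Neither tag-only data nor a binding curve could make it eligible. She should drop those candidates as planned.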